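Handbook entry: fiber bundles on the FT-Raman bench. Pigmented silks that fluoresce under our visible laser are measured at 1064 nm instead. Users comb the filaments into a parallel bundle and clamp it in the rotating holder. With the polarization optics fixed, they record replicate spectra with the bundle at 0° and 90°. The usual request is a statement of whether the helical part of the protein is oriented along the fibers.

Each spectrum adds up scattering from every structure in the beam. Axial α-helices scatter amide I more strongly at 0°, and axial 3₁-helices at 90°. Both appear near 1658 cm⁻¹, so fibers containing both can look unoriented there.

1. Keep acquisition settings constant and never normalize the spectra separately, because their relative intensity is the measurement.

2. Fit both jointly over 1150–1750 cm⁻¹ using Gaussian–Lorentzian peaks. Share positions, widths and shapes so that heights are comparable.

3. Separate amide I into 1640 (coil), 1658 (helix), 1671 (β-sheet), 1684 and 1698 cm⁻¹ (turns), since these overlap.

4. Fit about six amide III components, including 1266 and 1241 cm⁻¹, plus the 1416 cm⁻¹ band and its neighbors. This step matters most, because these helical bands can stay polarized when amide I cancels.

5. Calculate P = (I∥ − I⊥)/(I∥ + I⊥) from heights. To gauge uncertainty, use replicates and about 15 refits, shifting starting positions and widths by ±5 cm⁻¹ and heights by 10%. Confirm that the 1266 result survives changes to neighboring widths.

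6. Check the controls to catch mounting or fitting faults. Coil should be near zero, and β-sheet bands should have similar magnitudes, with a negative sign in amide I.

7. Read the bands together. Record "consistent with random" only if all helical bands are near zero with small uncertainties. Near-zero amide I with clearly polarized 1266 and 1416 indicates oriented helices, probably of both types. Assuming axial alignment, positive amide I with negative amide III indicates mainly α, and the reverse mainly 3₁. Other patterns are inconclusive, including positive 1241 alone, which β-sheets can cause.

8. Seek corroboration, because evidence for cancellation is slim. Polarized infrared near 1265 cm⁻¹ checks orientation, and solid-state ¹³C NMR can support coexistence.

9. State the limits. These spectra cannot separate helix proportions from degree of alignment. Two angles also assume axial symmetry and can miss some tilted arrangements.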